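Protein designers graft binding motifs onto small helical scaffolds to make them grip a chosen target. The product may fold neatly and withstand heat, yet barely bind until a distant crosslink is added, possibly because its helices sit in the wrong arrangement. Looking right is an easier test to pass than working, in any field.

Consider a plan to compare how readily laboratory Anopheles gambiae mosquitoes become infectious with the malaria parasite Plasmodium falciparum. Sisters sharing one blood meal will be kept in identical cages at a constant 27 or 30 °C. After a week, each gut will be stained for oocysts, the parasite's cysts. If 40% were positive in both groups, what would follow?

Only the easier test would have been passed, and equal appearances can conceal unequal performance. The cyst is our neatly folded protein. Its task is to deliver sporozoites, the infectious stage, to the salivary glands. Calling the groups equally infectious would ignore any failures along that route.

For this pairing, those failures soar above 28 °C. Nearly all cyst-bearing mosquitoes develop infected glands at moderate temperatures, but only about 14% do at 30 °C, an estimate with slim support so far. The hotter group would probably be about 6% infectious. To find out, dissect 10–60 mosquitoes daily until gland prevalence settles, and divide by cyst prevalence, estimating this conversion separately at each temperature.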